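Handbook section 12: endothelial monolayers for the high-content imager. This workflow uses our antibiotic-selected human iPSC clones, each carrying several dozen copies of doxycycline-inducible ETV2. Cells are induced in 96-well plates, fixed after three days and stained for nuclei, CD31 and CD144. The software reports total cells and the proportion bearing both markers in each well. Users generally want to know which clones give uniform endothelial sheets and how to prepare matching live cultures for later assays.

1. **Obtain plain DMEM/F12 and read its formulation.** This choice matters most, because an unsuitable medium can make a good clone look defective. Plain medium can give better than 90% endothelial cells, whereas LaSR, made with Advanced DMEM/F12, may give around a third. Even mTeSR tends to outperform LaSR. Omit ITS, N-2 and standard B-27, since their insulin can reduce purity.

2. **Lay out control and sister wells.** Experience varies between laboratories and covers few clones, so check plain medium against your customary one on the same plate. Reserve unfixed wells for expansion.

3. **Seed heavily.** Plate single cells on Matrigel in mTeSR with ROCK inhibitor at 100,000, 200,000 and 300,000 cells/cm². For 0.32 cm² wells, use 32,000, 64,000 and 96,000 cells. Wells should be almost covered the following day because the population will subsequently decline.

4. **Induce for three days in DMEM/F12 with 1 µg/mL doxycycline alone.** Begin the day after seeding, removing the old medium thoroughly to limit carryover. Tolerate falling cell numbers, which can be made up later.

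5. **Score both purity and yield.** Divide double-positive cells by total nuclei for purity, and divide the whole-well double-positive count by cells seeded for yield. Use both to select a density. A high nuclear count alone may reflect unconverted cells.

6. **Inspect the images.** Uniform cobblestones are the goal, while colony-like aggregates indicate incomplete conversion. Crowded nuclei are hard to count, so verify each new clone by flow cytometry. Rule out medium and density before rejecting a clone as silenced.

7. **Expand the sister wells on day 3.** Transfer about 30,000 cells/cm² to collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. This restores numbers, and insulin is now permitted.

8. **Verify function.** Markers do not establish behavior, so test acetylated LDL uptake, cord formation and TNF-α induction of ICAM1.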